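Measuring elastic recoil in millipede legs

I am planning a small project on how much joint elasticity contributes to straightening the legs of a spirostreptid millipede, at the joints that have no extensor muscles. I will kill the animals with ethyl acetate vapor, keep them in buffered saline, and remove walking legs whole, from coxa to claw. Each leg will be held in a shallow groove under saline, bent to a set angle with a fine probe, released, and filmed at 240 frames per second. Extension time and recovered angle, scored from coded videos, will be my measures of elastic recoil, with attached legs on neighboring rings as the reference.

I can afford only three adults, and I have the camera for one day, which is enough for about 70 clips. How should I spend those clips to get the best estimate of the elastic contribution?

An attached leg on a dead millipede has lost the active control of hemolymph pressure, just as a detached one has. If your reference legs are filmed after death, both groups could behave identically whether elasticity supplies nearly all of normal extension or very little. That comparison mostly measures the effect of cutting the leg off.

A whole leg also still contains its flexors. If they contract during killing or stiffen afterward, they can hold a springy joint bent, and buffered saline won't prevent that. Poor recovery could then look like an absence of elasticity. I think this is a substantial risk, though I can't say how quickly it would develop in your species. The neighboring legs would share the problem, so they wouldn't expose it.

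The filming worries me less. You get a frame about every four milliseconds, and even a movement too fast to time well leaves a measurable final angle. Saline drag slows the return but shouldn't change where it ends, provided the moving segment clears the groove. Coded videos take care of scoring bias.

The harder question is what else could straighten a detached leg. Removal disconnects it from the trunk, but it remains a tube of hemolymph with one opening at the coxa. If that opening is narrow, your probe could pressurize the fluid as it bends the leg, and the fluid would push the joint straight on release. You would score that as elasticity, so the clips need to compare closed legs with open ones.

I would follow five legs per animal through four stages, bending the same joint to the same angle. Film each attached, detached whole, with the coxa removed, and finally with the joint isolated by cutting both adjoining segments at their midpoints, leaving the ends open. That takes 60 clips and leaves ten for failures. Kill each animal just before its session to limit stiffening, and keep the cuts clear of the joint membrane.

Base each animal's elastic estimate on the open joints. Fast extension there supports elasticity, while abrupt slowing after opening points to pressure within the leg.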